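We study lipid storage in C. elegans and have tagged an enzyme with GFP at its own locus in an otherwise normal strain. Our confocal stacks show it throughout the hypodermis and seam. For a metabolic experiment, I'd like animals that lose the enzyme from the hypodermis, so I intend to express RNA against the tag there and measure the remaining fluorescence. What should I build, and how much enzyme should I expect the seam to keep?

Your working expectation should be that seam fluorescence stays near control levels. Although worms can transport silencing RNA, a hairpin made in the hypodermis need not silence its neighbors. Put sense and antisense GFP fragments around an intron, under dpy-7syn1. Native dpy-7 risks direct knockdown through weak expression in dividing seam cells. Then compare both tissues in carriers and non-carrier siblings at identical, unsaturated settings. Do this before any lipid assays, because the support comes from qualitative reporter observations, labs differ on spread, and your fusion may behave differently.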